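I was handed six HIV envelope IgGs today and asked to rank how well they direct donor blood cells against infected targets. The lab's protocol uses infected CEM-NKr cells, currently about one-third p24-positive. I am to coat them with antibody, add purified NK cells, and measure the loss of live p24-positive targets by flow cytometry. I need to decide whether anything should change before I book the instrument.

Is CEM-NKr a suitable target? I would switch to primary CD4+ T cells if I were measuring engulfment by monocytes, because the line can give no uptake, probably owing to its size. Reports on that are mixed, and I would check by comparing both targets.

But my effectors are NK cells and my readout is killing. That takes only contact, so nothing has to fit inside anything else. I will keep CEM-NKr, titrate the six antibodies with the usual isotype and no-antibody controls, and rank them by specific killing.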